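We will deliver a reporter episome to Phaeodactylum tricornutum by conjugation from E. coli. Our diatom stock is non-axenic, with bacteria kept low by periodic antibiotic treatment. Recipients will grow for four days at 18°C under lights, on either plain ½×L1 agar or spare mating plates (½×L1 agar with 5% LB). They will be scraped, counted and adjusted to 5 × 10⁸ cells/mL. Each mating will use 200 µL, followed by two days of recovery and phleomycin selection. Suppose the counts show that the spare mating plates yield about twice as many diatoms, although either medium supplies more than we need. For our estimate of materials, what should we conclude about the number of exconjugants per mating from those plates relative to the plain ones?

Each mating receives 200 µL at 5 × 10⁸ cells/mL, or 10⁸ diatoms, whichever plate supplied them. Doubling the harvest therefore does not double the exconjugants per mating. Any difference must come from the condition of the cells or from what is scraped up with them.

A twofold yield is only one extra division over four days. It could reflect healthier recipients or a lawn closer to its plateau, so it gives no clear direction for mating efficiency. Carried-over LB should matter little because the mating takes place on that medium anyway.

Do the resident bacteria supply a direction instead? LB could encourage them, and in a heavily contaminated stock that would worry me. This stock is kept at a low load, however, and the diatoms grow better on these plates. Nothing stated shows interference with mating. At the same time, adjusting the density does not erase whatever the growth medium has done to the diatoms, so equal yields are not assured either.

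Reasoning from the counts stops there. What has been found experimentally with this diatom is that recipients raised with 5% LB tend to yield more exconjugants, by around twofold, even at matched density and with a small resident population. Use of the organic nutrients might change the cells, though that is only a suggestion, and the evidence for the gain comes from a narrow range of cultures.

I would therefore grow the recipients on the spare mating plates and plan on roughly twice the exconjugants per mating that plain plates would give. My one check would be to mate cells from both media with the same donor culture in the first round and adjust the estimate from those colony counts. I am moderately confident of the increase, with the factor approximate.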